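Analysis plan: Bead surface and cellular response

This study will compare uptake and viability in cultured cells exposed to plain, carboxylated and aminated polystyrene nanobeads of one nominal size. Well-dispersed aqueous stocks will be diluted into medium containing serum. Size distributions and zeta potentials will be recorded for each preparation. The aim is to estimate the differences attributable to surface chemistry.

Comparisons will require matched dispersions, because uniform sonication can selectively aggregate aminated beads and confound surface effects. Vortexed and sonicated aliquots of each dilution will first be sized immediately, alongside bead-free medium. Each type will receive the gentlest treatment reproducibly yielding one main peak near nominal size and a polydispersity index around 0.2 or lower. Aggregation will not be attributed to medium without the unsonicated result, even at near-zero zeta potential. Aminated suspensions will be made just before dosing, and endpoint sizing will inform the interpretation of late responses.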